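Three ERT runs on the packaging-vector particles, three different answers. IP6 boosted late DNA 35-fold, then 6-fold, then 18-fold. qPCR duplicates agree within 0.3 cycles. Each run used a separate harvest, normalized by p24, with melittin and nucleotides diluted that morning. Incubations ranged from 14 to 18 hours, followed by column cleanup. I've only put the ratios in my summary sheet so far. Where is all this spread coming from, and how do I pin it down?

My bet is the minus-IP6 denominator. It is small and sensitive to background, and your entire spread is only about 2.5 cycles. Tight qPCR duplicates only vouch for the qPCR, though all three runs agree that IP6 helps.

1. Tabulate absolute copies for both arms alongside any no-dNTP controls. If the sixfold run has a high minus-IP6 value near its control, suspect plasmid carryover and improve the DNase treatment. If it is well above its control, check the melittin, since a marginal dose may leave some cores protected without IP6. Try 2.5, 5, 10 and 20 µg/mL in both arms and choose a dose where the ratio plateaus and the plus-IP6 yield stays strong. If the denominator is near the quantification limit, report the boost as a lower bound.

2. If the plus-IP6 arm moves instead, suspect the harvests or permeabilization. Matching p24 doesn't match intact cores, so pellet the particles to remove free p24 and serum, and use single-use melittin aliquots.

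3. Check cleanup recovery by spiking unrelated DNA into each tube before the column.

4. Fix the incubation at 16 hours, although timing is probably the smallest contributor.

Then run all three harvests together with one master mix, using triplicate reactions per arm and a no-dNTP control for each. Differences that persist belong to the harvests, convergence implicates daily setup, and scattered replicates implicate handling or cleanup. If the old harvests are gone, aliquot one new batch and test it on three days, then keep it as your reference.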